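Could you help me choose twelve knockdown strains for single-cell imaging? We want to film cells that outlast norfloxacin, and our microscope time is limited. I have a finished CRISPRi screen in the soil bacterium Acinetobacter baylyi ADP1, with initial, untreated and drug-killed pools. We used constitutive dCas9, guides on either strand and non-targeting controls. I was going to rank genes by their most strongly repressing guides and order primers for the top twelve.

Rebuild the ranking before you order, because it probably omits some of your best candidates. Reduced translation tends to protect cells, but strong ribosomal guides will have left your pool before treatment. Template-strand guides against those dosage-sensitive genes give mild, survivable knockdowns that can reveal the phenotype.

1. Calculate log2(treated/untreated) from frequencies, and use only non-targeting guides as the null.
2. Rank genes having at least two well-counted guides that pair with the coding strand, using Z = (gene mean − null mean)/null standard deviation.
3. Make a separate template-strand ranking for essential genes whose strong guides vanished. Flat scores here don't exclude a role.
4. Plot that second set by function and look for a collective ribosomal rise. This is only a prediction for ADP1, since direct evidence comes from one other species.
5. If it appears, reserve several slots for ribosomal genes, favoring those with modestly negative log2(untreated/initial) that end their operons.

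Make those strains inducible and titrate them to about 50–90% of unstressed control fitness. Confirm survival by absolute colony counts before booking the microscope, since slow growth alone can produce apparent enrichment.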